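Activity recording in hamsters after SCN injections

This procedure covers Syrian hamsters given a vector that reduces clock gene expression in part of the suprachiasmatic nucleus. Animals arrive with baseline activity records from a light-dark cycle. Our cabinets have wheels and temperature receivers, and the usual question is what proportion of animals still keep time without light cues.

1. Book four weeks of darkness. Failure can come late: mice without Bmal1 in AVP neurons mostly become arrhythmic on wheels after 10–20 days, although their home-cage movement usually stays weakly rhythmic without wheels.
2. Log temperature in every hamster, and house a parallel group without wheels. Running cannot be assumed to reinforce a damaged clock. Laboratories report mixed results, so use this group to check whether the mouse pattern applies here.
3. Compute each animal's chi-square periodogram for days 1–7 and 22–28. A pooled record can reach significance on its opening days alone.
4. Inspect actograms, running totals and controls. This dates any loss and shows whether inactivity or a short window explains a failed test.
5. Tabulate the proportion rhythmic by readout and window, and compare groups only where both match. Otherwise, a recording difference can pass for a vector effect. Period estimates in robustly rhythmic animals are less vulnerable to the choice of readout.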